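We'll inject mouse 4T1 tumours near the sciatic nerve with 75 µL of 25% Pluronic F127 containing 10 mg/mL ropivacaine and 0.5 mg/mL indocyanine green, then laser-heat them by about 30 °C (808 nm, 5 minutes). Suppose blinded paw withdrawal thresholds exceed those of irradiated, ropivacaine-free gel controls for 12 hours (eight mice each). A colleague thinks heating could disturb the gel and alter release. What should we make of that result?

The obvious reading is that ropivacaine delivered in the gel reduces mechanical sensitivity for about 12 hours after photothermal treatment. Each mouse receives 0.75 mg close to the sciatic nerve, which is ample for local anaesthesia, and the controls share the tumour, polymer, dye and irradiation.

Your colleague's concern would matter if heating destroyed the depot and let the drug wash away too early to be useful. F127 does respond to temperature, but it sets on warming and liquefies on cooling. A 30 °C rise takes the tumour to roughly 60–65 °C, where a 25% preparation should generally still be a gel, although its upper melting boundary depends on the formulation. Even if it softened, it would set again on returning to body temperature.

Diffusion will speed up while the site is hot, perhaps roughly twofold. Over five minutes, that amounts to several extra minutes of ordinary release from a depot that empties over hours. Even a tenfold increase would use up less than an extra hour's supply. A major burst would also tend to shorten the effect, because free ropivacaine usually blocks a rodent nerve for only a few hours at most. Your 12 hours were measured after heating, so they already include whatever the laser did to release.

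Those temperatures can injure a nearby nerve and change withdrawal thresholds, but both groups receive the same heating, so that does not readily explain the difference between them.

The straightforward reading therefore holds: the ropivacaine gel gives about 12 hours of reduced mechanical sensitivity relative to drug-free gel under your treatment conditions. You would need to compare heated and unheated release only if you wanted to claim that the laser triggers release or leaves it unchanged.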